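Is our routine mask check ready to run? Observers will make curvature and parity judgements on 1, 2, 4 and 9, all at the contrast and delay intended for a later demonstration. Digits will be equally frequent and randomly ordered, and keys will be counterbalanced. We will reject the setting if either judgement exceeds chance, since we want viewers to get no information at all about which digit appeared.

A preference for one hand is the familiar worry, but your counterbalanced keys take care of it.

The design resembles one in which a score profits from an irrelevant property of the items. If the mask hides the straight digits best, observers can answer "straight" whenever they see nothing. That can inflate curvature accuracy relative to parity and mimic faster shape processing. Anyone ranking those processes should first equalise detection item by item.

It may well happen here, but it can't give you a false rejection. If seeing nothing predicts which digit appeared, the display is conveying information, which is exactly what you want to catch. Run the check as planned, with identical settings. Test each judgement against 50%, allowing for the two tests, and reject the setting if either is reliably higher.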